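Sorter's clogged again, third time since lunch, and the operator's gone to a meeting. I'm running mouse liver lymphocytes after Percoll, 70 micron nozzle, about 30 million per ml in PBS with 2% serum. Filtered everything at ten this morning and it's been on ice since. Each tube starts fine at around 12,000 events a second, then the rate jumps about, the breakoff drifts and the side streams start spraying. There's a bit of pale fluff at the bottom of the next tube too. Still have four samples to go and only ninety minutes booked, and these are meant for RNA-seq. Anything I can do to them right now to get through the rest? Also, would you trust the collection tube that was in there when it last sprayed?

That fluff is probably dead cells and DNA. Leave it behind, transfer the suspension and add DNase I (100 µg/ml, with 5 mM MgCl2, no EDTA) for ten minutes at room temperature. Dilute to 15 million per ml, chill, and filter through 35 to 40 micron mesh immediately before loading. If there's no DNase handy, just dilute and refilter.

Meanwhile, flush the sample line, clean the nozzle if you're trained, and recheck drop delay. Run around 8,000 events a second, allowing fifteen minutes per sample, and leave the dregs. Note which samples got DNase.

I wouldn't trust that collection tube, since spray can carry in unwanted cells. Replace it, check an aliquot's purity and re-sort if needed. If it contains lysis buffer, recollect from leftover sample.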